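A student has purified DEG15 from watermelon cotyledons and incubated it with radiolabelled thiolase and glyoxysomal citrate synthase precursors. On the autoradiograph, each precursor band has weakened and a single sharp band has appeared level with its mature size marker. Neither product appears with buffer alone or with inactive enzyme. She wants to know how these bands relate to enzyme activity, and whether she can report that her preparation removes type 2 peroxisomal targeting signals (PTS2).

Begin with the two routes to a mature-sized band. Let s be the rate constant for specific PTS2 processing and g the rate constant for general proteolysis at the same junction. Assuming first-order cleavage and stable enzyme and product, the fraction converted at time t is

f = 1 − exp[−(s + g)t].

The gel therefore measures only a sum:

s + g = −ln(1 − f)/t.

A band establishes that s exceeds zero only when g is negligible. That condition fails for glyoxysomal malate dehydrogenase precursor in vitro. Its junction is so susceptible that an unrelated protease, or DEG15 acting as a general protease, can produce the mature form.

This student's substrates, however, are thiolase and citrate synthase. General DEG15 activity is not expected to mature either, so g is approximately zero and the expression reduces to

s ≈ −ln(1 − f)/t.

Both substrates give f above zero, both products are discrete and correctly sized, and the negative controls lack them. The ordinary reading holds, and she can report PTS2 processing.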